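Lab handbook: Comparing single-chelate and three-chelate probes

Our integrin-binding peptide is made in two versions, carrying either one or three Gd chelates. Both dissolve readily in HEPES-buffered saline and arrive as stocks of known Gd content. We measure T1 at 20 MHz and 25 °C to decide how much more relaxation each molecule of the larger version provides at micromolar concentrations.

Calculate r1 at every concentration before quoting one value.

1. Dilute both probes across 0.02–2.5 mM Gd, because narrow series can conceal curvature.
2. Replicate blanks and dilute samples, because their rates differ only slightly.
3. Compute r1 = [1/T1(sample) − 1/T1(blank)]/c for each tube. Apparent self-association can roughly double a monomer's r1 over this range, inflating its slope and understating the multimer's advantage.
4. Plot each probe's r1 against log c, since evidence is too sparse to predict which compounds associate.
5. Fit one slope only if that plot is flat. Otherwise, use dilute values, which better match intended use. Multiply by Gd per molecule to compare probes.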